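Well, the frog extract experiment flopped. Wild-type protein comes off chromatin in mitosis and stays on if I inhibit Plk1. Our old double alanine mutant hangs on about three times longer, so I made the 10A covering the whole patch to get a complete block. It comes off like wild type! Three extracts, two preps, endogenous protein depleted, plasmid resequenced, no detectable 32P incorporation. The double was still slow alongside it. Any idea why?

My best bet is that the 10A blocks phosphorylation but also weakens binding. Some of the eight extra residues may contact chromatin or hold the patch in shape, so replacing them does part of the phosphate's job. The protein could still load in interphase, yet lose its grip as chromatin changes in mitosis. Less likely, the extra mutations remove a phosphorylation that favours retention, or expose the protein to a second removal route, such as Plk1 acting on its partner.

The quickest test is to run wild type, 2A and 10A in mitotic extract with and without your Plk1 inhibitor. If the 10A still leaves while wild type stays, it has bypassed Plk1. Alongside, load each in interphase and wash the chromatin with roughly 50, 100, 200 and 300 mM KCl, or chase with a tenfold excess of distinguishable wild type. Earlier loss of the 10A would point to weak binding. Use endogenous concentrations and compare absolute amounts bound, since normalising to time zero hides poor loading.

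If binding is weak, return to the 2A and add the other substitutions singly or in pairs, starting with mapped sites and leaving highly conserved residues until last. Keep only mutants that bind normally in interphase and stay on with Plk1 inhibited. Where alanine is not tolerated, try asparagine or cysteine for serine, or valine for threonine. In vitro translated protein should let you screen these without purifying each one.

If the 10A binds normally and still needs Plk1 to leave, check whether its chromatin partner shifts or departs at the same time. Restoring the eight residues in two groups of four will also locate whatever makes the double slow, including a possible retention site.

You may never get a complete block from this patch. The threefold delay with the 2A, together with the inhibitor result, is already good evidence, provided the 2A does not simply bind more tightly in interphase.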